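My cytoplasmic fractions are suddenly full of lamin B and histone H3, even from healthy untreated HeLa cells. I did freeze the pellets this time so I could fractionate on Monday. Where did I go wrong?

It was almost certainly the freezing. Ice crystals and thawing rupture nuclear membranes, so chromatin and lamina fragments end up in the supernatant even when the cells were perfectly healthy. Gentler lysis won't rescue any remaining pellets, but they're still fine for whole-cell lysates.

Next time, fractionate on the day you harvest, then snap-freeze the separate fractions and store them at -80°C. If time is short, go as far as removing and clearing the cytoplasm and washing the nuclei, which takes about 40 minutes. You can freeze both then and extract the nuclei on Monday. Easier still, seed the cells more thinly on Friday and harvest after the weekend.

If you must store cells first, freeze them slowly in medium with 10% DMSO, as you would a stock, and check one vial against fresh cells before relying on it.

One fresh prep with the same buffers should confirm the diagnosis. If that is also contaminated, remake the buffers, checking the detergent concentration, leave some liquid above the nuclear pellet, and respin the cytoplasm at 16,000 g for 10 minutes at 4°C.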